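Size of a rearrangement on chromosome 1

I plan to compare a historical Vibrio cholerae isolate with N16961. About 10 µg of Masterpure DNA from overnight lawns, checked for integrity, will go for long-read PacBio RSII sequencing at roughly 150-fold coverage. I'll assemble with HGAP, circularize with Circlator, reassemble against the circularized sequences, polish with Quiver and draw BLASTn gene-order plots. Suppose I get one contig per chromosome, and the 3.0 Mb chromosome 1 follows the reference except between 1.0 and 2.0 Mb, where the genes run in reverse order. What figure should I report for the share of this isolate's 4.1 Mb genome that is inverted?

The reversed segment is centred near 1.5 Mb, roughly opposite the origin in the usual N16961 coordinates, so it straddles the replication terminus. This is a familiar form of bacterial inversion, because it largely preserves each gene's distance from the origin and its orientation relative to replication.

Such inversions often end in inverted repeats, which raises the question of whether the assembler could have joined the segment backwards. That would require repeats too long for the reads to bridge. The usual candidates are insertion sequences of roughly 1 to 2 kb and rRNA operons of roughly 5 to 6 kb. Intact DNA sequenced on the RSII at 150-fold coverage should provide many reads that cross either into unique sequence on both sides, consistent with each chromosome closing as one contig. The inversion can reasonably be taken as real.

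Its length is about 1.0 Mb, and 1.0 divided by 4.1 is 0.244. Report that **about 24% of the genome**, or one third of chromosome 1, is inverted relative to the N16961 reference.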